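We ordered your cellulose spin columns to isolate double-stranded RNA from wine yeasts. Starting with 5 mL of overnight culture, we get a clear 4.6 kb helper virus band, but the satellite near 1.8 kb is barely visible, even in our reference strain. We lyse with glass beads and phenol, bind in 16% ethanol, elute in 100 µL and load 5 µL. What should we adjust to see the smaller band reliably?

Load much more of the prep first. You are running only 5% of it, and the satellite is often much less abundant than the helper. Even at equal copy number, it would be only about 40% as bright. Add 10 µL of 3 M sodium acetate, 275 µL of ethanol and some glycogen to the eluate, chill for 30 minutes, and spin at full speed for 20 minutes. Wash with 70% ethanol, dissolve in 10 µL and load it all. Run a 1 to 1.2% gel and post-stain, preferably with SYBR Gold, since ethidium in the gel migrates away from smaller bands.

If the band is still weak, look at the cultures. Warm growth can reduce or cure the satellite while sparing the helper. Restreak the reference from frozen stock, pick a colony that gives a good halo on a sensitive lawn at pH 4.6, and grow 10 to 20 mL at 22 to 25 °C for about two days. Scale up the lysis, splitting it between columns if needed to stay within their stated capacity.

Column loss is less likely, as 16% ethanol is standard for both sizes. Check that it is the final concentration after adding the sample, and make the wash fresh, because evaporation lets double-stranded RNA wash off. Elute twice with ethanol-free buffer.

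To tell these apart in one gel, precipitate and compare equal culture equivalents of the reference's crude extract, flow-through, wash and eluate. A good eluate band means loading was the problem. Satellite in the flow-through or wash points to binding, while little anywhere points to the culture. Ribosomal RNA can mask it in the crude and unbound fractions, so treat those with DNase, then S1 nuclease. That digested crude extract also makes a workable fallback prep.

Once the reference is reliable, include it in every batch. Some wine yeasts carry only the helper, so a missing satellite in those may be real.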